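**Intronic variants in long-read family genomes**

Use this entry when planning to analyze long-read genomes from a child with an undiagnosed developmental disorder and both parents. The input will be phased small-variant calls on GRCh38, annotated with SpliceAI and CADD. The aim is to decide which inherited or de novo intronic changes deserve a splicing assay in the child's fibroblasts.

1. **Set aside the quality-checked VCF before filtering on scores.** Thresholds of SpliceAI 0.5 or CADD 20 remove around 90% of known pathogenic branchpoint variants, and longer reads do nothing to change that.
2. **Search that file with BPHunter.** Take substitutions and deletions affecting a mapped branchpoint (position 0) or the two preceding bases, for branchpoints 3–100 nucleotides upstream of acceptors. Selection by location recovers most of the lost variants.
3. **Maintain these hits as their own list.** A SpliceAI score of zero is compatible with a severe defect and is no reason to delete one.
4. **Order hits scoring at least 3 in BPHunter.** Bench time is limited, so lead with whole-motif deletions and changes at 0 or −2. Give preference to sole branchpoints with a consensus match, several supporting sources and little population variation.
5. **Take the leaders to RNA.** Location only identifies candidates, and nonsense-mediated decay can conceal their products. Measure exon skipping and intron retention in the child's and control fibroblasts, with and without a decay inhibitor.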